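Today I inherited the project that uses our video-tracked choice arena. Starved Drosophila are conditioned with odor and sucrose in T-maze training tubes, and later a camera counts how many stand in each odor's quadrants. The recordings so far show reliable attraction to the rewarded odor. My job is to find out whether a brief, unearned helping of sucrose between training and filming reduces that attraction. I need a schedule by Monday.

My default would be to reload the sugar training tube and leave the odor off. But sucrose in maze tubes leaves this memory intact, and a camera can't detect a loss that I never induced. The sugar has to come in a vial resembling the starvation housing. I mustn't add a scent either, because a novel odor protects the memory even in vials.

Could I feed them in the arena, since it differs from the training tubes? I can't assume so. Vials work even for vial-trained flies, so a change of context isn't what counts. Any other container needs validating against vials.

Here is my schedule.

1. I'll house the flies before and after training in 25 ml vials with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. Away from the odor lines, I'll line matching vials with dried sucrose paper or plain paper. Arabinose and fly food won't substitute for the training sugar.
3. Three hours after training, I'll tip the groups in for five minutes, handling them in parallel and alternating the order between runs.
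4. I'll return them to sugar-free agar and film their choices at six hours.
5. I'll calculate (flies in rewarded odor − flies in other odor) / total. Each replicate will average two reciprocally trained sets, with at least ten replicates per condition.
6. To check satiety, I'll add a group given ordinary food for five minutes and another given sucrose three hours before training. Neither should score lower.

The plain-paper controls must still remember. If sucrose does nothing, I'll check the vials and stray odors first. The method rests on one laboratory's work, covering sucrose memories for about a day, so I'll verify our arena readout against T-maze choices. I'll call any drop reduced memory expression, since a neural trace can persist.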